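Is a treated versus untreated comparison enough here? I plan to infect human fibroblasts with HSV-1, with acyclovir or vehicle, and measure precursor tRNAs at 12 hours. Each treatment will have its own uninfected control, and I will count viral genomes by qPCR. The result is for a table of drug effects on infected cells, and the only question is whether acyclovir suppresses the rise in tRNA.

Yes, it is enough. Trouble starts when suppression by acyclovir is taken to mean that a response needs viral genome replication. Acyclovir abolishes tRNA induction in fibroblasts, yet a nonreplicating virus lacking the regulator ICP4 still induces it, so a claim about replication calls for that extra virus and a comparison of viral RNA.

Your table asks only what the drug does, and your design answers that directly. Confirm the block by qPCR, calculate induction over each matching uninfected control, and report the difference between acyclovir and vehicle.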